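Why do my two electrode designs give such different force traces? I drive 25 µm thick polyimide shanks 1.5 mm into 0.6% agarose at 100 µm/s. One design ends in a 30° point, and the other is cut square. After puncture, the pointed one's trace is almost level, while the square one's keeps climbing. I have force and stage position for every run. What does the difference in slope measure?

Best answer: It probably reflects how the gel breaks. Thin points cut straight cracks at nearly constant force. Square ends make conical cracks and compress the gel ahead, which can steepen the slope tens of times or more.

However, friction can multiply force severalfold, even on sharp probes, so traces alone cannot settle it. Film insertions with DiI (2 mg/mL in ethanol), which enters cracks, and record withdrawal force. Cones support the compression explanation, while a substantial pull suggests friction or adhesion. Labs report mixed results, so run both checks on your designs.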